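Single-molecule energy transfer is meant to count a protein's shapes by sensing the distance between two attached dyes. With EF-Tu, even flash-freezing in glycerol can unpredictably create a signal that inflates the count of compact molecules. The cause is unknown, so thawed aliquots are checked against never-frozen protein. More generally, a step intended to preserve a sample may alter the very property being measured.

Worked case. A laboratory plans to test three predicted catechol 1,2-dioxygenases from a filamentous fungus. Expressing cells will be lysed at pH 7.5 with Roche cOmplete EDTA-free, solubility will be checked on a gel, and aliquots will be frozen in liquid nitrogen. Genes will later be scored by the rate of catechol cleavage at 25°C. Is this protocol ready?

Here too, thawed protein represents native protein, with no fresh reference. The cleavage rate replaces the dye signal, and the gel cannot vouch for it. The likely direction of error comes from a related yeast enzyme, which freezing inactivates. Working fungal genes might therefore be scored as nonfunctional.

Unlike in the EF-Tu case, an unfrozen reference alone would be insufficient, because it would still contain the cocktail. cOmplete EDTA-free removes nearly all of the yeast enzyme's activity, by a route that remains unidentified. Neither sensitivity is established for these candidates, so a pilot is needed.

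For each candidate, divide a fresh pellet and lyse it cold with and without cocktail. Assay both promptly at 260 nm with 0.5 mM catechol, then freeze, thaw and reassay some cocktail-free extract. A harmful treatment should lower the rate and must be dropped. Investigate iron loading or annotation only if the fresh, cocktail-free portion is also inactive.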